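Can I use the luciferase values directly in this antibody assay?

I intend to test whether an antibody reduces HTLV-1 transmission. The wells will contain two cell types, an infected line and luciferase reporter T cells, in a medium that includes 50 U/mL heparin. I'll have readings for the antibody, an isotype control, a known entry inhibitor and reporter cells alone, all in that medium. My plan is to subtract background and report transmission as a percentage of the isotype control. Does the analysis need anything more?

Best answer: Your analysis is fine as it stands.

Heparin at that concentration does cause trouble in a closely related experiment. When plasmacytoid dendritic cells (pDCs) are cultured with an HTLV-1-infected line, it increases their contacts with infected cells and their interferon output. Anyone who takes it for an attachment block there, or uses interferon as a stand-in for transmission, will be misled.

Your wells contain no pDCs, however, and you are reading transmission from the reporter T cells themselves. That readout does not detectably change with 50 U/mL heparin. You also have the same medium in every arm, and you aren't relying on heparin to inhibit anything. Controls for pDC activation would have nothing to test.

Subtract the reporter-only reading from every value, divide the antibody result by the isotype result, and multiply by 100. Check that the known inhibitor lowers the signal, as you would in any run, and show the variation across independent repeats. Keep your medium and report those percentages at face value.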